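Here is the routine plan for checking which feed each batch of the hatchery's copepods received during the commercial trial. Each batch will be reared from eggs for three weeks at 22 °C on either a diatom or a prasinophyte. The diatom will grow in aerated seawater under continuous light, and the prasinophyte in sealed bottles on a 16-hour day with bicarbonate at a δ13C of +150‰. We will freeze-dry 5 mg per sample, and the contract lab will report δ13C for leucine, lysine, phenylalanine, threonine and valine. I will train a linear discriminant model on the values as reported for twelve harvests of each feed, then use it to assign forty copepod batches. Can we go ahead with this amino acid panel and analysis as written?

The first thing I notice is that the feeds differ in more than species. They have different light cycles, gas exchange and carbon sources, and the +150‰ bicarbonate should enrich every amino acid in the prasinophyte. A model trained on uncentred values will therefore mostly learn the label. That would undermine a claim about taxonomic fingerprints, but I only need to know which of these two feeds a batch received. The label helps with that, and centring each sample would discard it.

Could the model separate the algae perfectly and still fail on copepods? All five amino acids are essential, so their carbon skeletons should pass into the animals with little isotopic change. Any small shift from metabolism or gut microbes should be minor beside the gap between feeds. Carbon inherited from the egg should also be negligible after three weeks of growth at 22 °C.

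What about dilution of the label by seawater carbon? If the stated value describes only the added bicarbonate, an illustrative equal mixture would be (150 + 0)/2 = +75‰, still far above ordinary seawater. Carbon drawdown in sealed bottles could vary the enrichment between harvests, but it tends to make the remaining carbon heavier, away from the diatom, and twelve harvests should capture that spread.

Five correlated predictors and 24 training samples could make me nervous if the distinction were subtle. Here I expect a large separation in every predictor, and each batch receives only one feed, so there are no mixtures to resolve. Five milligrams of dried material is also normally sufficient for this measurement.

Yes, I would go ahead with the panel and analysis as written. I expect the forty batches to fall into two clearly separated groups, and I am highly confident in their assignment to these feeds.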